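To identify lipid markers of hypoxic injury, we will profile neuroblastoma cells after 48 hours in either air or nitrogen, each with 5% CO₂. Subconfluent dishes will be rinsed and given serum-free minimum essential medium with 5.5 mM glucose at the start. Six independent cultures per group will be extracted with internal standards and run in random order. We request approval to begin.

The analytical design is sound, but the plan assumes that simplifying the cells' surroundings leaves their vulnerability unchanged. If what is removed was driving their energy use, they may balance their budget on a reduced income and never be harmed.

Here the serum is gone, so protein synthesis should fall, probably to a level that glycolysis can support. Hypoxia would still alter lipids, and you might publish the adjustments of surviving cells as markers of injury.

Neuroblastoma cells that keep glucose but lose serum can remain largely undamaged for 72 hours. That is established for just one line, and the picture elsewhere is mixed, with serum loss worsening death in some non-neuronal tumours. I would approve after a check in your own cells.

Measure lactate dehydrogenase release at 24, 48 and 72 hours under both gases, with and without serum, using matched blanks and lysed maxima. Unless that points the other way, run the profiling in 10% fetal calf serum, equilibrating the hypoxic medium for about 15 hours beforehand. Deal with serum lipids by using one lot throughout and washing the cells only at harvest.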